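It seems safe, in library preparation, to suppose that an enzyme active on pure adapter will cut that adapter in a completed ligation. USER II largely fails to do so, probably inhibited by something left in the mixture, until the DNA is purified.

Veterinary PCR offers a companion case. Undiluted DNA from sheep nasal swabs can test negative for a mycoplasma while diluted DNA tests positive, possibly because background DNA inhibits amplification. Performance with clean material predicts neither result.

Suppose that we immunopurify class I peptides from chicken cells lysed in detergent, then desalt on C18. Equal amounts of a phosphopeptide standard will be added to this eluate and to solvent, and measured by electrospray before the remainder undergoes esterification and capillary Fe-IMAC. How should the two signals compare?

The standard in solvent resembles the pure adapter, and the eluate resembles the swab extract. Expect a weaker signal in the eluate if, as seems likely for human peptides, C18 carries over detergents and polymers that suppress ionization. Native peptides would be undercounted too. Dilution cannot restore the hydrophilic ones that C18 may also lose.

Clean a matched portion on a hydrophilic interaction (HILIC) tip, binding in 90% acetonitrile/20 mM ammonium formate, pH 3, and eluting in 50% acetonitrile/0.2% acetic acid. Adopt it if the standard's signal moves closer to that in solvent. For enrichment, prevent DNA clogs by lysing with 100 U/mL Benzonase and 2 mM MgCl₂, and hold both esterification rounds to 15 minutes.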